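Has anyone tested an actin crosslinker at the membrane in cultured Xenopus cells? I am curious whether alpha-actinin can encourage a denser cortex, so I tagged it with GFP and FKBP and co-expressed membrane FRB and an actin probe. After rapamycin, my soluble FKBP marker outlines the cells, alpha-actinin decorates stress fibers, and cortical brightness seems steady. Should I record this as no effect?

Rapamycin recruits only molecules that can diffuse to FRB, so your steady cortex says little while alpha-actinin remains on fibers. Disassemble them temporarily with 500 nM latrunculin A in the presence of 1 µM rapamycin. Allow about 15–20 minutes, until actin condenses into foci and GFP rims the cells. Wash three times rapidly with culture-temperature medium still containing 1 µM rapamycin, then immediately film recovery. Run the same sequence without rapamycin for comparison. This recipe rests on DAAM1 alone, so confirm release and regrowth in your frog cells and adjust accordingly.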